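An immunologist would naturally assume that a gasdermin D band near 30 kDa is the fragment that makes pores in dying cells. Today's reading says that cells infected with mycobacteria can yield a second fragment of almost the same size, and pooling the two inflates activation. What I take from it is that landing in the right place doesn't establish what something is.

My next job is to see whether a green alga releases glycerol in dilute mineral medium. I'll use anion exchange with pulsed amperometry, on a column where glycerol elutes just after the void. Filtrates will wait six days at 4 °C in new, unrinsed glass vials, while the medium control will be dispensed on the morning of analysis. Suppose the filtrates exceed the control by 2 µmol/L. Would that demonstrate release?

I'd be naming a substance from its position alone, in the part of the trace where unretained compounds pile up and are summed. Glycerol corresponds to the pore-forming fragment, and the extra fragment could be anything my filtrates pick up while waiting. The control doesn't wait, so I could credit the alga with the vial's output.

There is a precedent in arginine, which is also barely retained in HPAEC-IPAD. Although one expects adsorptive loss, unwashed glass adds a peak at its position, worth around 2.5 µmol/L after a cold week. I don't know that this signal overlaps glycerol under my conditions, so it is only a suspicion, but I couldn't yet claim release. I'll inject water held in glass and in polypropylene, both fresh and after six days. If the glass contributes, its blank should show added signal at glycerol's position. I'll then use whichever container stays clean, and store the medium control for as long as the filtrates.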